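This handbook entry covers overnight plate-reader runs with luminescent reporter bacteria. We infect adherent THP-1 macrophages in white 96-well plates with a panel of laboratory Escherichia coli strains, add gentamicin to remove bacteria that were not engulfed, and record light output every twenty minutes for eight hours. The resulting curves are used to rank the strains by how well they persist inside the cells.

1. Measure gentamicin killing of each strain in culture medium. Use the lowest dose that kills them all within one to two hours, because outside survivors would multiply and glow.
2. Apply it to the infected cells for that period only, then rinse three times with warm, drug-free medium to remove the residue.
3. **Run the plate in medium containing no antibiotics.** This step matters most. The customary low dose enters macrophages by pinocytosis and can suppress bacteria there. Sensitive strains lose more, so equal dosing can produce a false ranking.
4. Plate supernatants from parallel wells at the start, middle and end, because the reader cannot distinguish inside light from outside light. Colonies per well should be few relative to those from lysates.
5. Divide final by starting lysate counts to confirm the ranking, since light also depends on metabolism.
6. If outside growth is substantial, strengthen the kill and rinses, change the medium periodically, or stop earlier.
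7. If continuous drug proves unavoidable, use the lowest effective dose beside drug-free wells. No safe dose is established, so distrust rankings that follow drug sensitivity and appear only in treated wells.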